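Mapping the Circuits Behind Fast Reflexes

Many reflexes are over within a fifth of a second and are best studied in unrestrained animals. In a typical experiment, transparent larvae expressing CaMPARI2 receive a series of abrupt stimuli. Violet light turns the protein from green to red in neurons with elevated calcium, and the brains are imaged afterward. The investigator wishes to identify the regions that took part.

Begin each light pulse about 500-750 ms after the stimulus, although the movement is long finished. Convertibility takes time to develop, so an onset at 250 ms yields fainter, less reproducible labeling. A practical default is a 250-ms pulse at 750 ms, repeated over roughly 100 well-spaced trials. Compare regional red/green ratios with controls illuminated immediately before each stimulus. These values rest on limited evidence, and laboratories disagree. For each new preparation, test onsets of 250, 500, 750 and 1,000 ms, and adopt the one that reliably enriches predetermined regions.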